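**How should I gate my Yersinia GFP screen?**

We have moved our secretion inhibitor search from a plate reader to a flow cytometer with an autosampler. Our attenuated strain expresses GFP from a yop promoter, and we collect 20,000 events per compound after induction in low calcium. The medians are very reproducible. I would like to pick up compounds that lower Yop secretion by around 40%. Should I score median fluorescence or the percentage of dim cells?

**Best answer:** Neither is a safe choice, because both measure transcription. Reduced secretion turns that promoter down through feedback, and the feedback seems to need something like a 70% block. At 40%, your cells may be just as green as controls. More events or a more generous gate won't reveal a change that never happened.

Give every compound a supernatant measurement instead:

1. Incubate a YopM–β-lactamase strain with compounds in low calcium for two hours at 37 °C, alongside vehicle and secretion-null wells.
2. Centrifuge, add 10 µl of supernatant to 10 µl of nitrocefin at 500 µg/ml, and read absorbance at 490 nm half an hour later.
3. Allow for cell density, then score (vehicle − sample)/(vehicle − null).
4. Keep repeatable effects that exceed noise, even with normal GFP. Rule out toxicity and inhibition of the enzyme itself, and verify on gels.

The evidence behind the 70% estimate is sparse. You can test your own setup by plotting GFP against gel-measured secretion over an inhibitor dilution series. If GFP reliably drops at 40% inhibition, keep the cytometer.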